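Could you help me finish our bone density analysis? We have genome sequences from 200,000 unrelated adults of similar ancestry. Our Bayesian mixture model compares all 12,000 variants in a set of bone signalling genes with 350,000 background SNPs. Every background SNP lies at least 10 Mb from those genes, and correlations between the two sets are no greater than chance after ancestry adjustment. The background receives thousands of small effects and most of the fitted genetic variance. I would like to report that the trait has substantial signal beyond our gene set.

That reading is sound. The time to doubt it is when background SNPs are in linkage disequilibrium with annotated causal variants. BayesRC can then use them as substitutes, and you need simulations on your own genotypes to learn how much signal crossed over. Your background SNPs are distant from the genes and uncorrelated with their variants, so that route is closed and the standard analysis will do.

First, confirm that independent chains agree, and tabulate mean counts for each class and effect-size component. Give the variance shares with credible intervals, and describe the counts as model estimates, since individual tiny effects are uncertain.

Next, divide each class's non-zero count by its number of variants and take the ratio to measure enrichment. Your genes can be enriched even though the background carries more variance overall.

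Finally, sum inclusion probabilities across 50 kb windows to identify well-supported background regions, and compare held-out prediction with a model that has no classes. You can report the background contribution as signal beyond your gene set.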